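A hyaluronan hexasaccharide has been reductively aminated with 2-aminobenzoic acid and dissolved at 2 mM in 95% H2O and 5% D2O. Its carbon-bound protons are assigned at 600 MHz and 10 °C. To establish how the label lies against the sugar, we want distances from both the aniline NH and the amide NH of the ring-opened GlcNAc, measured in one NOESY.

The natural first move is to look up generic exchange rates and settle on pH 7.5 to 8. The origin of the signals shows why this is unreliable.

A proton exchanging with water at rate k gains about k/π hertz of linewidth, and its NOEs weaken. If the aniline exchanges by protonation, its rate is kA × 10^(−pH). The amide's base-catalyzed rate is kB × 10^(pH − pKw). One falls as the other rises, so the faster rate is smallest where they are equal:

pH = [pKw + log10(kA/kB)]/2.

Underestimating kA tenfold while overestimating kB tenfold therefore puts the answer a whole unit too low. Generic constants appear to err in just these directions for this linker. Expect an optimum near 9.4, with the amide still usable, although that figure comes from a single compound.

Locate the crossing experimentally. Take 1D spectra at 10 °C from pH 6 to about 10, closely spaced beyond 8.5, and acquire the NOESY where the poorer linker signal is strongest.

The equation says nothing about conformation. Extend the structure to neutral solution only if proton and carbon shifts at your chosen pH closely match those at pH 6.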